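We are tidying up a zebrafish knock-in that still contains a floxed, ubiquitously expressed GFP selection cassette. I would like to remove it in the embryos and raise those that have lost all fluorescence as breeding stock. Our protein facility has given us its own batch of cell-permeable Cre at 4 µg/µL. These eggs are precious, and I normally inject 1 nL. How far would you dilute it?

Dilute only fourfold, to 1 µg/µL, and inject 1 nL into the cell straight after fertilisation. TAT-Cre protein needs about 1 ng. Protecting precious eggs with an mRNA-like 100 pg would probably waste them all, since nothing replenishes the enzyme, and 0.5 ng tends to leave mosaics. Marked toxicity is expected nearer 10 ng, though its onset is unknown.

Your batch and locus are untested, so compare 0.5, 1, 2 and 5 ng if you can. Choose whichever gives the most healthy, GFP-free carriers, confirming excision by PCR because non-carriers are also dark.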